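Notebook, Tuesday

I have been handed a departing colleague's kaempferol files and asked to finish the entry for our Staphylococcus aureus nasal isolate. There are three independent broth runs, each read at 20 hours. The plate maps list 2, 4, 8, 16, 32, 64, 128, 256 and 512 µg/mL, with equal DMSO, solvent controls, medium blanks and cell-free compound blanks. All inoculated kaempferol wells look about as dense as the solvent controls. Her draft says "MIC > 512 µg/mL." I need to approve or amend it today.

A greater-than sign beside kaempferol makes me pause. Some flavonols stop S. aureus over just a dilution or two, then let it grow at two to four times the MIC. If someone tests only a high dose, the inhibitory concentrations can lie unseen beneath it, and the inequality is unjustified.

Her plate maps settle that concern. She covered every doubling from 2 to 512, which includes the whole 8–512 range I would have screened. There is no skipped dilution for a window to occupy, and the low and middle wells grew too. I can process this normally.

First, I will confirm that the exported columns match the maps, that the solvent controls grew properly and that the medium blanks stayed clear. DMSO was constant, so the wells are comparable.

Second, I will calculate inhibition at each concentration in each run as 100 × [1 − (test − compound blank)/(solvent control − medium blank)]. Her blanks let me account for yellow color or precipitate, particularly near the top.

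Third, I will apply the ordinary definition, which is the lowest concentration that reproducibly prevents growth. With growth in every well of every run, none qualifies. There is no inhibited bottom well to prompt further dilution and no reversal to investigate with hourly curves, so I have no reason to book the reader.

Fourth, I will put the conditions beside the value: "Kaempferol MIC > 512 µg/mL; growth throughout a twofold series of 2–512 µg/mL at 20 hours."

A negative result is quite believable. The evidence for windows is small, and labs disagree about kaempferol, which is why it has to be checked against one's own isolate. She did that. I won't extend her result to other flavonols, since myricetin, for example, can kill at high concentrations and would need its own series.

I am approving her value.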